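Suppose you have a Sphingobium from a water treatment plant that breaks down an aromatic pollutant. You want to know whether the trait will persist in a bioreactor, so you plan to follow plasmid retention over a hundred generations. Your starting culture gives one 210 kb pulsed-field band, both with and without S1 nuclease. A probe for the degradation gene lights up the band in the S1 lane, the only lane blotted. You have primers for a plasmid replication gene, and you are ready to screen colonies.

Now, your screen assumes that those primers and that trait belong to the same molecule. Does the gel show that? A large circle can remain in the well until S1 opens it. If it is about as long as a plasmid that already migrates, the two end up in one band. You could spend weeks tracking a stable plasmid while the one you need disappears. That band means at least one plasmid, so establish the count first.

Begin with equal loading of the two lanes. Extra brightness after S1 is a clue, but intensity also depends on copy number and cannot give you a count.

Next, sequence the genome. Investigate all contigs left unjoined, particularly those encoding replication proteins, however good your coverage is. Where you suspect a circle, amplify outward from the contig ends and sequence the product.

Here is the decisive experiment. Make a probe unique to each replicon, verify that they do not cross-hybridize, and blot both lanes, wells and all. The migrating plasmid marks both bands. A retained circle marks the well before S1 and the band afterward. Your existing replication gene is no substitute for these probes, because it can miss a divergent replicon.

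Can you call the migrating plasmid linear? You cannot yet, because some circles enter gels untreated. Cut each replicon at a single site distant from any proposed ends. A circle opens into one full-length fragment, while a linear molecule falls into two smaller ones, although a single probe may show only one. As a further check, a digest that cuts the chromosome and spares a retained circle should leave its signal in the well.

Last, reconcile the assembly with the bands, remembering that linear plasmids can assemble below their true length. Now you can identify the replicon carrying the degradation gene and choose primers that measure its retention.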